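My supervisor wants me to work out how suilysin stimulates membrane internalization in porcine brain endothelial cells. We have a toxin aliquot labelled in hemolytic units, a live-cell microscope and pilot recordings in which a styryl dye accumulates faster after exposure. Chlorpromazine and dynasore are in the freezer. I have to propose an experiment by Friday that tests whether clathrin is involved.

The standard recipe is to pick a sublytic dose, validate the inhibitor on transferrin and call unchanged uptake independence, but it assumes that the dose stays sublytic once the inhibitor is present. Chlorpromazine can worsen pneumolysin injury and lose its apparent blocking effect. I don't know whether suilysin behaves likewise, and hemolytic units won't predict what endothelium tolerates.

My proposal therefore centres on the combined treatment. I'll titrate far below the lytic limit, with parallel vehicle, inhibitor, toxin and combination chambers, and record the share of cells admitting propidium iodide during imaging. A dose qualifies if uptake rises, that share stays under about 5% and the inhibitor adds no injury. Should it add any, I'll reduce the toxin and compare equally damaged groups. With no qualifying dose, I'll drop that inhibitor.

My readout, compared within each session, will be the area under [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without, keeping pretreatment the same in both. Claiming independence for this dye would take several demonstrably active perturbations, including dynasore and potassium depletion, failing across doses in intact cells.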